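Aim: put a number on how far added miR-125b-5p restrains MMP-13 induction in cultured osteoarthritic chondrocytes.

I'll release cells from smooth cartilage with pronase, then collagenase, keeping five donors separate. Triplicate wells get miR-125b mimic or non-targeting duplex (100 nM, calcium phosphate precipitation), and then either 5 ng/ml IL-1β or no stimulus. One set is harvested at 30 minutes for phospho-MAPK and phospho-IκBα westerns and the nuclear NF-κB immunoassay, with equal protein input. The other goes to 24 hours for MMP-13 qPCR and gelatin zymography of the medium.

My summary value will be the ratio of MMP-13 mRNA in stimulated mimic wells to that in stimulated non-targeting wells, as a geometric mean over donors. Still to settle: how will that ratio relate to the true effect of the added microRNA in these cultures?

The ratio compares wells from the same donor, given the same IL-1β for the same time, so donor differences in absolute MMP-13 expression divide out. A geometric mean suits fold changes, and the five donors are the replicates.

Could the transfection itself masquerade as a microRNA effect? Calcium phosphate particles can stimulate chondrocytes, and 100 nM duplex can compete with endogenous microRNAs for Argonaute. But the non-targeting wells get the same precipitate and the same RNA load. If the procedure raised MMP-13 by half, for example, it would raise both numerator and denominator and leave the ratio unchanged. To bias the result, it would have to act very differently in the two arms or swamp the cytokine response. Neither is likely with similar short duplexes delivered identically and a stimulus as strong as 5 ng/ml IL-1β. The unstimulated wells will also show how much induction there is above the transfected baseline. What differs between the arms is the sequence.

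I'll average the triplicates, calculate a log ratio for each donor, and back-transform the mean and its confidence interval. The ratio should be a fair estimate of the added microRNA's effect on stimulated MMP-13 mRNA in these cultures at 24 hours, within donor and assay scatter. A value of 0.4, say, would mean that the mimic lowered it by about 60%.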